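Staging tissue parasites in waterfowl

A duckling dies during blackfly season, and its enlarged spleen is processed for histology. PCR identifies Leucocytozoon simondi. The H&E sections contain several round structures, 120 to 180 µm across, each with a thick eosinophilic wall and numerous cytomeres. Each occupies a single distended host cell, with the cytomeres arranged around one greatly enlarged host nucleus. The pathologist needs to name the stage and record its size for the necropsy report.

Large size, a thick wall and cytomeres are shared by megalomeronts and by groups of ordinary meronts packed inside a blood vessel. In such a group, the vessel wall passes for a capsule. The confusion arises chiefly when no central body, the greatly enlarged nucleus of the host cell, can be found. The pathologist must then search further levels, stain for smooth muscle actin, and look for a cellular lining, luminal erythrocytes and vascular branches before naming the stage.

In this duckling, the H&E sections already answer the question. Each parasite occupies one host cell and surrounds its enlarged nucleus. That nucleus is the central body, and a collection of separate meronts in a vessel would not be organized around one. Actin staining is therefore unnecessary.

Report the structures as Leucocytozoon megalomeronts. Count each as one parasite, measure its diameter with a calibrated scale, and give the range of 120 to 180 µm. Mention the central bodies as the basis for the diagnosis, and describe any surrounding inflammation or necrosis as usual.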